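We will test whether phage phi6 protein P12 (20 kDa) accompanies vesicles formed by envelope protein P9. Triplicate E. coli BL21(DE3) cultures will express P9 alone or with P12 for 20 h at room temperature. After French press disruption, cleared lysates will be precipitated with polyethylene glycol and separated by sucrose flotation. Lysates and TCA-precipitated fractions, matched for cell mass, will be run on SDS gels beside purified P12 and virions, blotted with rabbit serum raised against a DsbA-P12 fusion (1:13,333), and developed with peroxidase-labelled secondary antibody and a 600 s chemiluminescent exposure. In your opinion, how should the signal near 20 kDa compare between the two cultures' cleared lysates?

Your comparison depends on what the serum can see in a cell that makes no P12. The rabbit was immunised with DsbA as well as P12, so it will probably have made antibodies against both. DsbA is a native E. coli periplasmic protein with a mature mass of about 21 kDa. BL21(DE3) makes it, and the French press will release it into both cleared lysates, where it will run almost on top of P12.

Chance recognition of a host protein at exactly this size would normally be a small concern, but here that protein was part of the immunogen. To be negligible, the anti-DsbA activity would have to be very weak or already removed, and you describe no such purification. Dilution weakens both specificities together, and a 600 s exposure favours detecting even a modest band. Purified P12 only shows where P12 runs, and virions should contain neither DsbA nor appreciable P12, which is non-structural. Neither lane would expose the problem.

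You might hope that matching cell mass makes this background cancel. However, DsbA is induced by the Cpx envelope stress response, and P12 could change the amount or handling of membrane-bound P9, so DsbA levels may differ between cultures. That difference is probably smaller than the signal from well-expressed P12, but it makes subtraction unreliable, as would saturation during the long exposure.

I therefore expect a band near 20 kDa in both lysates, with host DsbA accounting for it in the P9-only culture. The P9 plus P12 lysate should give a stronger or broader band, possibly a close doublet, although saturation could make the lanes look alike. Preadsorb the serum with DsbA or P12-free E. coli lysate, or affinity-purify it against P12 without the fusion partner, and confirm that the P9-only band disappears. Do this before interpreting the flotation fractions, since most DsbA should stay at the bottom but some could float trapped inside vesicles.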